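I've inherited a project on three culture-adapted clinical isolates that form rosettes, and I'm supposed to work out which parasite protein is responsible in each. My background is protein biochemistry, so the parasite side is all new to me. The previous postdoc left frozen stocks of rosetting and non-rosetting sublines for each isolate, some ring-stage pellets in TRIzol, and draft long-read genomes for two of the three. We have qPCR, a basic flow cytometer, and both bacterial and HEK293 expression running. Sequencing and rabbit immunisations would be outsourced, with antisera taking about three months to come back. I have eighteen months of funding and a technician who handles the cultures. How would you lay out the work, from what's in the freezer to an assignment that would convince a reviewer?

I'd assume PfEMP1, encoded by about 60 var genes per genome, and aim to show for each isolate that one variant tracks with rosetting, binds erythrocytes and elicits blocking antibodies.

In months 1 to 3, thaw the sublines, check genotype and mycoplasma, and re-enrich rosetters by gelatin flotation or Percoll. Expression switches, so reselect weekly and freeze early. Sequence the third genome and use the TRIzol pellets as a pilot, then run RNA-seq on three synchronised ring harvests per subline. Map to each isolate's own assembly, because var repertoires barely overlap, and confirm by qPCR. Often one transcript dominates, but keep every abundant, enriched one, even if non-rosetters also express a little of it.

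In months 4 to 7, express the NTS-DBLα domain and full head structure of all these candidates in parallel in HEK293, which suits their many disulphides. Extra constructs cost far less than repeating an immunisation. Test erythrocyte binding by flow, with known rosetting and non-rosetting variants as controls. Immunise two rabbits per binder by month 8, keeping preimmune serum.

Months 11 to 14 are for live-cell staining and rosette inhibition, titrating IgG from 1 to 1,000 µg/ml. Sorting stained cells and showing that their progeny rosette adds support, but cells may occasionally display a passenger PfEMP1 beside the adhesin, so binding and inhibition must agree with the staining. Gene disruption in one isolate would strengthen the case further.

That leaves four months for repeats and writing. If no var tracks with rosetting, or rosettes resist mild trypsin, turn to RIFINs and STEVORs. Keep the erythrocyte blood group constant throughout, since it affects rosetting.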